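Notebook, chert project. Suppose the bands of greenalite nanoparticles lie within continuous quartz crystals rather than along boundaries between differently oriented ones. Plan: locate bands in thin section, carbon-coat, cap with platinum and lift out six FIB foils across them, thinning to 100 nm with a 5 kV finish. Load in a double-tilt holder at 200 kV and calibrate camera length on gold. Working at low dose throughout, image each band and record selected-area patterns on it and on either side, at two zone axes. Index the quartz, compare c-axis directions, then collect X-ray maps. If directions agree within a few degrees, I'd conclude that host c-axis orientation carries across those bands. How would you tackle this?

The main race here is between collecting diffraction patterns and destroying the crystals. Quartz amorphizes under a 200 kV beam, and hydrous greenalite is also sensitive. However, selected-area patterns need only a spread beam and short exposures, whereas X-ray mapping can deliver orders of magnitude more dose. We are working at low dose and mapping last, so the orientations should be recorded before serious damage. The 5 kV finish leaves roughly 5 to 10 nm of damage on each face, so most of a 100 nm foil remains crystalline.

Then we compare sizes. A selected area is typically a few hundred nanometres to a micrometre across, while a foil spans roughly ten micrometres. For bands that the foils cross, we can sample each side separately. On the band, greenalite will add reflections, but its roughly 0.7 nm basal spacing and scattered spots should be distinguishable from a regular quartz net. Imaging and the on-band pattern should also reveal a separate strip of differently oriented quartz.

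Is the angular precision adequate? Stage readings and mild foil bending might contribute roughly one or two degrees, while unrelated grains usually differ by tens of degrees. Two random c-axes fall within five degrees only about 0.4% of the time. A preferred fabric would raise those odds, but repeated agreement across six foils would still be persuasive. Each comparison is within one foil, so rotation during lift-out cancels, and a second zone axis resolves ambiguous indexing.

Dauphiné or Brazil twins and very low-angle boundaries could go unnoticed. They would matter for a claim of a flawless single crystal, but those twins keep their c-axes parallel, and such small misorientations fall within the stated tolerance.

I would go ahead as planned. I am fairly confident that agreement would support the conclusion as worded, that host c-axis orientation carries across the sampled bands.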